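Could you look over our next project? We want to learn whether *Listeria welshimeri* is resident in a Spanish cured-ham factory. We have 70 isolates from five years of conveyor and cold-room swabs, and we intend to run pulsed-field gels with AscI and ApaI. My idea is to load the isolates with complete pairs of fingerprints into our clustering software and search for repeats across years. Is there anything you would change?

I would change the entry requirement. In Austrian dairies, certain *L. innocua* types that recur for years give good AscI patterns but no usable ApaI pattern, so insisting on pairs hides them. Your species and sector differ, so treat this as something to look for.

For those dairy isolates, the odds favour something inherent in the strains over sporadic bench error. Methylated ApaI sites are one candidate, and plugs that digest poorly through incomplete lysis or retained inhibitors are another.

Start by listing any ApaI failures against AscI type and run. Before altering your scheme, make fresh, thoroughly washed plugs from a few of them and digest with each enzyme next to a control known to cut with ApaI. Fix the procedure and repeat if that control fails. If your isolates cut, stay with both enzymes and fresh plugs.

Should only those isolates resist ApaI again, I would first try clustering everything by AscI. Flag them "ApaI non-typeable" without taking the flag as evidence of identity, and compare your resident lists with and without them. Load every isolate that has a good AscI pattern.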